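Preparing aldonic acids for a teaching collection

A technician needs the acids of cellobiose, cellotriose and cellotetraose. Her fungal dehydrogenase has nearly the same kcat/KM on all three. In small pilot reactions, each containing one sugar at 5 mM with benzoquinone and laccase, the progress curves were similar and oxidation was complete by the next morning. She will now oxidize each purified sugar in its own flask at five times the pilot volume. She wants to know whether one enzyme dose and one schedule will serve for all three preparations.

Scale each flask directly from its pilot, using five times as much dehydrogenase and laccase so that every concentration stays the same. One dose and one overnight schedule are a sound choice for all three sugars.

Similar constants and progress curves can mislead when several chain lengths share a solution. There they compete for the enzyme, and longer chains may be consumed sooner than their individual behavior suggests, so each sugar and acid must be followed in the mixture itself. This technician has one purified sugar per flask. Nothing competes with it, and her pilots already represent the intended reaction, including its acceptor system and duration.

Keep the buffer, pH and temperature unchanged. Provide generous headspace and good shaking, because laccase needs oxygen to regenerate benzoquinone. The next morning, analyze a sample from each flask by chromatography and calculate conversion as acid/(acid + sugar), using molar concentrations. If some sugar remains, let that flask run longer. Once the sugar is gone, remove the enzymes and purify the acid as usual.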